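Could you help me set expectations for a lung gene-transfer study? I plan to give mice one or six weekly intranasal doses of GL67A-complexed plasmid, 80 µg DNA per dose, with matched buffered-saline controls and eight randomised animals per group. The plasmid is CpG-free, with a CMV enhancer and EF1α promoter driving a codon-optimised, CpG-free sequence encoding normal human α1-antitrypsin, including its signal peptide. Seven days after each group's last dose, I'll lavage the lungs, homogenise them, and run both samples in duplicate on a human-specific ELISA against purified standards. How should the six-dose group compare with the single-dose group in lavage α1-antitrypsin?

GL67A delivers plasmid without viral proteins, so repeat doses can transfect without being blocked by neutralising antibodies to the vector. CpG-free DNA reduces TLR9-driven inflammation, and this enhancer and promoter support expression for weeks, so earlier doses should still contribute when you sample.

Could removing CpGs lower production? Synonymous recoding preserves the protein and its signal peptide, and the sequence is codon-optimised, so a large penalty is unlikely. Both groups also receive the same construct, leaving their comparison intact.

Expect more human α1-antitrypsin in lavage after six doses, roughly a few-fold and probably less than sixfold, as earlier expression wanes and cells turn over. Homogenates should follow the same trend, with saline controls at background.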